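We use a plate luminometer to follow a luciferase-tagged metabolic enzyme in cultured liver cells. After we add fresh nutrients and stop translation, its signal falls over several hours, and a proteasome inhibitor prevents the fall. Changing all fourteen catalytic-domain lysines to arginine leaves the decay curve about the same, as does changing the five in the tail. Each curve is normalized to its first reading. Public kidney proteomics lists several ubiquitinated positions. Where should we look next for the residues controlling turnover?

Keep looking in both regions, especially with smaller changes to the catalytic domain. Among fourteen substitutions, one may slow degradation while the rest make the protein short-lived for another reason. The luminometer would show decay either way. This kind of masking has limited imaging evidence behind it and no established mechanism, so treat it as a possibility to test.

1. Rank the lysines using the kidney data. Evidence of ubiquitination in another tissue is a better guide than conservation or surface exposure, which are your fallbacks.

2. Change the leading candidates individually in the wild-type enzyme, even if your earlier constructs included them. This is the step that matters most. Also make one small set, which can span both regions but should alter few catalytic-domain residues. Avoid restoring lysines to a lysine-free enzyme, since that background carries the same risk.

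3. Recover the starting signals that normalization removed. Compare them with wild type, correcting for cell number and construct delivery, and include conditions where the enzyme is normally stable. Confirm abundance by immunoblot. A low starting level makes a negative result especially hard to interpret, but a normal level does not clear it.

4. Repeat the chase in independent lines at matched growth states. Wells report population averages, so compare the fraction of signal remaining over time. Distrust effects confined to an occasional line. Repeating the fourteen-site mutant more often cannot remove a bias in its design.

5. If the small set decays slowly, test the suspected residue alone and all its partners without it. Stabilization by only the first construct locates the effect. If every single fails, try pairs or triples for redundancy.

6. Check that any stabilized enzyme localizes normally. Obtain direct biochemical evidence in your liver cells before calling the residue a ubiquitin acceptor.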